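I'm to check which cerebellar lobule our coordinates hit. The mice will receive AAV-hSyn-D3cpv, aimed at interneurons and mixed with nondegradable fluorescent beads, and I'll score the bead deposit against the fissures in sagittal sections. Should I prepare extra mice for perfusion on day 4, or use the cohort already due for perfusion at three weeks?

Three weeks is a long exposure, and accumulating damage misleads whenever the answer requires living cells. A Golgi-targeted protein fragment, for example, kills cultured neurons during long recordings and so exaggerates their failure to regrow axons.

This vector has a similar problem. Nearby interneurons are bright by days 3–4 but usable only until about day 6, or day 12 with mannitol, so calcium recordings must be scheduled backward from that limit.

My readout, though, is beads and fissures. The interneurons may well die, but that can't move a deposit into another lobule. Extra mice would add nothing. I'll section the three-week cohort as usual and record the lobule containing each deposit.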